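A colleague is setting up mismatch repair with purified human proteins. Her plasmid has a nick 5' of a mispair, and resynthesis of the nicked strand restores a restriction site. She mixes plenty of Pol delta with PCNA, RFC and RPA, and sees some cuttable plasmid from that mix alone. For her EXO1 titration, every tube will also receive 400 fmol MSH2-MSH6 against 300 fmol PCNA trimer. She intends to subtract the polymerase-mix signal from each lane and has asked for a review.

The subtraction should go, because it assumes that the background survives the addition of MSH2-MSH6. Pol delta can restore the site by displacing the nicked strand. With yeast proteins, Msh2-Msh6 suppresses this through its PCNA interaction, without needing to bind the mispair, and a slight molar excess over PCNA trimer nearly abolishes it. Her ratio is 400/300, or about 1.3. She could therefore subtract a signal that is no longer present and miss real EXO1 activity.

She should run the polymerase mix alone, with MSH2-MSH6, with EXO1, and with both. The baseline for her titration is MSH2-MSH6 without EXO1. If the human proteins behave like the yeast ones, yield will fall almost to zero there and recover with nuclease.

She should also record total cut DNA and correctly sized product separately. Displacement leaves a flap that slows one fragment, whereas mature repair gives both expected sizes.

The yeast ratios are not established for human proteins, so she needs to titrate her own. If the baseline is blank through suppression, extra PCNA or less MSH2-MSH6 should bring product back.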